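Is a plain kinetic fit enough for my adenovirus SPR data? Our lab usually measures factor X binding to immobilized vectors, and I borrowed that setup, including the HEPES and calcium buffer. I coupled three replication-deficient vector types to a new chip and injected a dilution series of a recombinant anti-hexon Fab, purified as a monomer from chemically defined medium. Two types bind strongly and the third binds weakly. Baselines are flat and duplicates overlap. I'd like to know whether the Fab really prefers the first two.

Yes, an ordinary fit is appropriate. Your labmates' assay has an extra requirement that comes from its analyte. Factor X isolated from plasma may bring along active factor Xa, which is said to distort results for some adenovirus types and leave others alone. They should inactivate it with GGACK (125 µM, on ice, 30 minutes) and dialyze before comparing vectors. You injected a recombinant Fab over new surfaces, so that source of protease never entered your experiment. Borrowing the buffer recipe doesn't introduce it.

Double-reference your curves against the empty channel and buffer injections. A Fab has one binding site, so start with a global 1:1 fit for each type and take KD = koff/kon. Compare those constants, because raw signal heights also depend on how many particles you coupled. Make sure your concentrations bracket the weak binder's KD, or give only a lower bound for it. If the fits are good and the constants differ, accept the preference. Hexon surface loops vary among types, so selective recognition is quite normal.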